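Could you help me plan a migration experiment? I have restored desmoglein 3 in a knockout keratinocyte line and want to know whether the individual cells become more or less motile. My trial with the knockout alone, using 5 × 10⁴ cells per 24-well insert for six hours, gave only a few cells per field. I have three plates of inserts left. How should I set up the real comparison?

Most people would add cells and leave them overnight. However, you have restored an adhesion protein, and on a crowded membrane the rescued cells may grip each other and stay on top. They could look slower even if they are faster, and a trial of the knockout alone cannot show this.

Go down to 2 × 10⁴ cells per insert. Get your numbers by counting entire membranes and adding replicates. Set up a companion series at 2 × 10⁵ to see what crowding does.

Spend your first plate piloting both lines at both densities for 4, 8 and 16 hours, staying below their doubling time. Look at each upper surface before you swab it. Adopt the earliest time that gives usable counts while both sparse cultures are still mostly single cells.

Then divide rescued by knockout counts within each density at that time. Agreement makes crowding an unlikely explanation. If the ratios disagree, present both and base your motility claim on the sparse one. Evidence for such reversals is narrow, so let this comparison tell you whether your keratinocytes are affected.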